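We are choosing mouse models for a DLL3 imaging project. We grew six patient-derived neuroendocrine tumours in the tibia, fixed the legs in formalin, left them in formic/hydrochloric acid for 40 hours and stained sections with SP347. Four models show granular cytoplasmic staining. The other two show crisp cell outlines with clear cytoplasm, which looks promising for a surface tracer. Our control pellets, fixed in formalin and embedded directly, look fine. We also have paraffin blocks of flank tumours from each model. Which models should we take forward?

The two models with outlines alone spent 40 hours in strong acid. That treatment can give DLL3-negative cells membranous SP347 staining despite prior fixation, whereas genuine expression is typically granular and cytoplasmic. Your pellets never met the acid, so they cannot reveal this.

Take the four cytoplasmic models forward, remembering that their staining may be weakened. Record the other two as "indeterminate, possible decalcification artefact". Do not call them negative, because acid can also erase true signal.

Restaining those legs will not help. Stain fresh sections of the undecalcified flank tumours, scoring cytoplasm and membrane separately. Expression could differ by site, so confirm it in tibial tumour scooped out before decalcification when you next collect legs.

The evidence comes from cell lines, so check your own process. Put replicate negative, low-expressing and higher-expressing pellets through the full 40 hours, alongside matched pellets given only 24 hours in neutral buffered formalin. Keep the process only if negatives stay negative, low expressers remain detectable, the pattern holds and score shifts resemble replicate and reader variation.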